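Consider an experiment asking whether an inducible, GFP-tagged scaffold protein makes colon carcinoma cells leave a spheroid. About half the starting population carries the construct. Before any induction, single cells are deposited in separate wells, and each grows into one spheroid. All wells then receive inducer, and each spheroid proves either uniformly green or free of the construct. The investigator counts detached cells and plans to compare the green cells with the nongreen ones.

Nongreen cells make a misleading baseline when they share junctions, matrix or medium with expressing cells. They may then carry most of the response, which can invert the apparent effect. Here, however, expression began only after the cells had been placed in separate wells, so no negative cell had an expressing neighbor. The planned comparison can go ahead. Divide detached cells by cells counted for each spheroid, and subtract the mean for negative spheroids from the mean for green ones. Include several independent clones of each kind, as in any clonal experiment.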